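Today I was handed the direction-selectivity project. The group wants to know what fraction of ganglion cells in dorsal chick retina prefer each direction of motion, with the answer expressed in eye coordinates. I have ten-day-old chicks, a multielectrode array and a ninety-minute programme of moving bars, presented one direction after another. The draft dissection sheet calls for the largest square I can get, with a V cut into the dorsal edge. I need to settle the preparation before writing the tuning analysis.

My tuning curves assume that the retina is equally responsive for every direction. If it falls quiet halfway through, the early directions will look preferred, and I will count false selectivity.

That makes the notched square a poor choice. Corners in chick retina tend to launch spreading depression, even in raised magnesium, and this wave of depolarisation can suppress the whole piece within minutes. I need orientation, but I can get it by sketching the tissue at each cut and move.

I will dissect under infrared in oxygenated, high-magnesium Ringer and watch for folds during flattening. Then I will take about 2–3 mm from a region that never folded and round every corner before transfer. If only a smaller patch qualifies, I will settle for fewer cells. Once it is in the chamber, I will trim off the forceps damage, keeping the edge curved.

Nobody has given me a measured benefit for rounding, only practical experience, so I will watch for a travelling milky front and interleave test flashes. Only recordings with stable responses will enter my direction counts.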